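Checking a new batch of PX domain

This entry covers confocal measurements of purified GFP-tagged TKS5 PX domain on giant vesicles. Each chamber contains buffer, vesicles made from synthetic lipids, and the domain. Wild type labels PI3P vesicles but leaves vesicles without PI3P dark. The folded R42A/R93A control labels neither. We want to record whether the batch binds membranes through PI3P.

1. Keep the double mutant as your negative control. It misleads in cells, where R42A removes lipid binding but R93A removes the MT1-MMP association on which endosomal recruitment mainly depends. These chambers contain no protein partner, so single mutants and co-immunoprecipitation are unnecessary.
2. Match protein concentrations and microscope settings, because both affect brightness.
3. Subtract the surrounding solution's fluorescence from each rim measurement to allow for unbound protein.
4. Record the binding as PI3P-dependent, since omitting that lipid removes the signal.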